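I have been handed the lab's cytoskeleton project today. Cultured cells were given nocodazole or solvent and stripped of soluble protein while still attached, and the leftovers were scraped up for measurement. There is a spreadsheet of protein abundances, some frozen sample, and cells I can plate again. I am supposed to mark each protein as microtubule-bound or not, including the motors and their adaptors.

What else is in those leftovers? Nuclei are, and they can collect proteins during treatment. Each difference I see is therefore gain elsewhere minus loss from microtubules. Dynein, dynactin, BICD2 and LIS1 may climb as tubulin drops, apparently by moving to the nuclear envelope, so marking them as nonbinders would be unjustified.

I'll verify tubulin and MAP4 loss, avoid normalising to dynein, and label increases as possible relocation. Our cells may behave differently, so I'll image those proteins with and without drug, before and after extraction, starting at the nuclear rim.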